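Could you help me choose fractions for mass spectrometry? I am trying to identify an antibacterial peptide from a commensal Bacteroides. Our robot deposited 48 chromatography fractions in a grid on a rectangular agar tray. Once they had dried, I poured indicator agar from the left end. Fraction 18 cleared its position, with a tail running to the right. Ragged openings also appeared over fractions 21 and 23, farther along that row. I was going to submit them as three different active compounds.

Hold the submission until you know that each fraction works by itself. A dried peptide that enters agar poorly may be picked up by the advancing overlay and left farther along the tray. Fraction 18 could thus account for all three openings, and grid coordinates cannot settle the matter.

1. Photograph the entire tray and note the pouring direction, the tail, and each separate opening. Treat 21 and 23 as undecided.
2. Most importantly, reverse the order of application. Let a seeded overlay set, then add about 5 µl of each fraction and its serial dilutions. Include matching solvent blanks, because acidic eluent can suppress growth.
3. Submit fractions that inhibit reproducibly in this format, and compare them by dilution endpoint instead of cleared area.
4. Test the explanation, since such transport is inferred from patterns and its range is unknown. Overlay fraction 18 alone on two trays, pouring from opposite ends, and overlay an empty tray too. A tail that reverses supports transport, while similar openings on the empty tray implicate the overlay itself.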